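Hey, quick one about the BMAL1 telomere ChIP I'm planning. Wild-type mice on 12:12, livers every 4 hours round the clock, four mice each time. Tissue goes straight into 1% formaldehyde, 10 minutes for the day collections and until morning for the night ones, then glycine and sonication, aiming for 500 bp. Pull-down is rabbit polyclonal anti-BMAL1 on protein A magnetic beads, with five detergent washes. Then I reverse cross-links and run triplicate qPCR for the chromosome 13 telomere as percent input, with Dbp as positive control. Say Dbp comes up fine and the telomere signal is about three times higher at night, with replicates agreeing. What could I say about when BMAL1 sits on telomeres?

The final number depends on how much telomeric DNA survives each step attached to something the beads capture. The first step already differs by time of day: daytime liver is fixed for ten minutes and night-time liver for hours. Ten minutes captures only some contacts, especially inside tissue pieces. Hours of formaldehyde capture more transient contacts and build networks linking DNA to proteins that were merely nearby.

At sonication, heavily fixed chromatin resists shearing. Some is lost in the pellet, and the rest tends to remain in larger pieces, so BMAL1 bound some distance away can bring down the telomeric amplicon. At capture, extra fixation can mask epitopes while also increasing nonspecific carryover. Finally, incomplete reversal can reduce amplifiable DNA. These effects pull in different directions, but together could easily produce a threefold difference. Percent input cannot correct altered capture efficiency, and replicates will agree because they share the same treatment.

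The antibody or beads might also bind telomeric chromatin nonspecifically. With uniform fixation and five washes, there would be little reason for that background to triple at night. Here it could, chiefly because the night chromatin has been prepared differently. Dbp enrichment shows that the pull-down works at a strong site, but cannot establish equal recovery, particularly since BMAL1 occupancy there is itself rhythmic and normally peaks in the daytime.

Nothing reliable can therefore be said about when BMAL1 occupies telomeres. The night-time increase is completely confounded with fixation time and may well be an artefact. Every collection should receive the same ten-minute fixation and immediate glycine quench, followed by washing and freezing, or all livers should be snap-frozen and fixed identically later. Fragment sizes should be checked, with IgG and a negative locus included at each time. Splitting one liver between short and overnight fixation would show how much of the apparent rhythm the protocol creates.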